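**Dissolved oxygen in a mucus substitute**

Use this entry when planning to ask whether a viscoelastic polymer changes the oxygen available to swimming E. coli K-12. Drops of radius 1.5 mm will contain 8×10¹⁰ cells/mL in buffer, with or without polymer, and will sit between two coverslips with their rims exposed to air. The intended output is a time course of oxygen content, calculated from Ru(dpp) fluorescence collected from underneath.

Restrict the oxygen calculation to the outer band of swimming cells. These drops develop a crowded, anoxic core whose fluorescence drops, presumably because settled cells scatter light. A whole-drop conversion mistakes that loss for quenching and overstates the oxygen content.

1. **Predict the band's starting width.** Calculate L = √(D·c_sat/(k·n)). With diffusivity D = 2×10⁻⁵ cm²/s, saturation c_sat = 1.5×10¹⁷ molecules/mL, uptake k = 4×10⁴ molecules per cell per second and our density n, L is about 300 µm. The radius is five times that, so plan for a core.

2. **Alternate bright-field and fluorescence exposures.** You need a view of the cells at each time point. In polymer solution, swirls stir the core, so look for the dense region even when it is moving.

3. **Trace the core afresh each time.** Some cores last, while others contract and disappear. Reusing one boundary would distort the time course.

4. **Exclude the traced area.** Enter it in the results as anoxic by inference, so that nobody mistakes it for a measured zero. This exclusion is what removes the spurious oxygen.

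5. **Calculate oxygen in the remaining band.** Apply c = (I₀/I − 1)/K to each intensity I, calibrating the anoxic intensity I₀ and quenching constant K for each medium. Multiply by the liquid volume under each pixel and sum. The profile should reach roughly zero beside the core, so revisit the boundary if it turns upward.

6. **Validate any attempt to read the interior.** Seal two fully deoxygenated dye samples in this chamber, one without cells and one with settled cells as dense as the core. Require zero from both, even with a correction based on well-mixed standards, since those standards lack a settled layer.

Unless that test succeeds in both media, compare polymer and plain buffer using the outer bands alone.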